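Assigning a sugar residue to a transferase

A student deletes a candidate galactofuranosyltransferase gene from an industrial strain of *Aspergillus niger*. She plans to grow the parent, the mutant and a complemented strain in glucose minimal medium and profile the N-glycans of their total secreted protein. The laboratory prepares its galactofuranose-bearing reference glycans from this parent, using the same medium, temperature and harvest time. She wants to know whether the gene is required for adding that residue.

The reference glycans come from the very culture conditions she intends to use, so the parent demonstrably makes the product there. Minimal medium misleads when the parent makes none and therefore resembles the mutant, as happens with Och1-dependent glycans in *Aspergillus fumigatus*. That possibility calls for a second medium and a constitutively expressing control, but it is already excluded here. She should proceed as planned and compare the three profiles with her references. If the galactofuranose-bearing peaks vanish on deletion and return on complementation, they depend on the gene.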